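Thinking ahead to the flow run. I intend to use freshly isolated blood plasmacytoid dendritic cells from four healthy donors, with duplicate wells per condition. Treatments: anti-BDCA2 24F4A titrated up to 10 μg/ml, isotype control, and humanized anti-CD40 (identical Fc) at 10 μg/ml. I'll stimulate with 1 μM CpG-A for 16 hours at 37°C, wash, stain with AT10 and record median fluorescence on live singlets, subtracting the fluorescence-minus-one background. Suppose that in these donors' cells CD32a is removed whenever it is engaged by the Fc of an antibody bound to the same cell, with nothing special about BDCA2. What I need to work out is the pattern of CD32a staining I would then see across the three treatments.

The anti-CD40 is the informative control, because it tethers the same Fc to the same cell through a different antigen. It can only do that in proportion to the CD40 available, and freshly isolated plasmacytoid dendritic cells carry much less CD40 than BDCA2. Could there be too little to move CD32a?

That would require CD40 to stay scarce relative to CD32a, with each bound antibody engaging few receptors over the whole incubation. Here, CpG-A activation raises CD40, CD32a is itself only modestly expressed on these cells, and 10 μg/ml (roughly 67 nM) should keep newly arriving CD40 occupied. Removal also accumulates over 16 hours at 37°C. Antigen abundance could affect the speed and depth of the fall, but is unlikely to leave this control looking negative.

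I therefore expect the isotype wells to retain the highest background-subtracted AT10 signal, since free monomeric IgG binds the low-affinity CD32a poorly at this concentration. With 24F4A, staining should fall as the dose rises and level off as BDCA2 becomes saturated. Anti-CD40 should also lower staining clearly below isotype, although it need not match the top dose of 24F4A.

I'll average the duplicates and express each treatment relative to that donor's isotype value, since baselines will differ. The pattern across the four donors should be CD32a loss with both cell-binding antibodies and preservation with the isotype control.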